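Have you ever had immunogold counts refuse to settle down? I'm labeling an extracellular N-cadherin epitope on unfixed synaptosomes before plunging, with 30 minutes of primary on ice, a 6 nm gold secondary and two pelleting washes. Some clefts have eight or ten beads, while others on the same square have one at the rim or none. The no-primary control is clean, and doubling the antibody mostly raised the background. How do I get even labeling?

Your pattern most likely reflects poor access, since a primary plus gold secondary barely fits a cleft of native width. Return to your original antibody concentration and try a directly conjugated Fab or nanobody with 2 to 3 nm gold for 60 to 90 minutes on ice.

Keep 1 to 2 mM calcium throughout, because cadherin conformation depends on it. Pelleting can also trap or damage junctions, so wash onto a cushion and resuspend gently.

First, compare counts with cleft width in your existing tomograms, scoring sealed postsynaptic compartments and open membrane patches separately. Clefts with open patches can be wider even when the postsynaptic density looks preserved, and might admit more gold. Heavy labeling in widened clefts supports limited access. If clefts of the same class and width differ, suspect biology, since mature inhibitory synapses often lack N-cadherin, and score those with thick postsynaptic densities separately.

If small probes remain patchy, try another epitope, and treat gold as identification rather than a count.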